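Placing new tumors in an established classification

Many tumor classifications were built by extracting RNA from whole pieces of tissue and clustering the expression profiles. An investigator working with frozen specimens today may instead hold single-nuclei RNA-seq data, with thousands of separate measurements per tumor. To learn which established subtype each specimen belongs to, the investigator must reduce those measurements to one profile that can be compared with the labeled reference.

The key decision is which nuclei to include. Adding them all seems faithful to whole tissue, but tissue pieces differ, cell types release nuclei unequally, and RNA content varies among cells. The resulting mixture can resemble reference tumors simply because they share normal cells.

Build the primary profile from neoplastic nuclei instead. Recognize them by markers and inferred copy-number changes, exclude stromal, immune and adjacent normal cells, and sum the remaining raw counts per tumor. Quantile-normalize to the reference's log-scale distribution and remove platform offsets while preserving genotype differences. Using the reference's variable genes and centering, project into its fixed embedding and read the subtype from labeled neighbors.

Process an all-nuclei profile alongside, and record the neoplastic fraction. When the calls conflict, prefer the neoplastic one, unless it rests on so few nuclei that resampling changes it, in which case leave the tumor unassigned.

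This default can fail for subtypes defined mainly by stromal or immune expression. Laboratories report mixed results, so test both profiles against matched bulk samples in your tumor type.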